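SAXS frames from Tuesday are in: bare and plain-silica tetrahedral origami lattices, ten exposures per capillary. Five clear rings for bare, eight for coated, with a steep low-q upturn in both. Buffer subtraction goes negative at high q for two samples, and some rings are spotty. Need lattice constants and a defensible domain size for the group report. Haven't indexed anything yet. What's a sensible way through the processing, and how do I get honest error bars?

Compare the ten exposures first, discard any showing radiation damage, and average the rest. Negative subtraction usually means a transmission, capillary or buffer mismatch, so check normalization before rescaling. Fit the upturn as a power-law background.

Index from peak position ratios, trying your designed lattice first (probably diamond), then refine the lattice constant against all peaks.

For domain size, use Scherrer, about 0.9 × 2π divided by the FWHM in q, after correcting for instrumental broadening. Spotty rings suggest a few large crystals, so if widths approach the resolution, report only a lower bound. Compare the same reflections across samples, since silica's extra rings may simply reflect higher contrast.

Take errors from independent capillaries where available, adding q calibration uncertainty and sensitivity to background choice. Repeat exposures alone will flatter your precision.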